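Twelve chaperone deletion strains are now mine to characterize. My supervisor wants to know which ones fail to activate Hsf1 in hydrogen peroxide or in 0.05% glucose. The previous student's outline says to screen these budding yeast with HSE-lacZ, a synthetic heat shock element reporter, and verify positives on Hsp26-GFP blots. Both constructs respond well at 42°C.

That verification rule could cost me both responses. Despite their good heat signals, lacZ may barely report starvation, and tagged Hsp26, like Btn2, may barely report peroxide. I should build both types into every background and first test each against both stresses in wild type, varying dose and time. For each pairing, I will divide treated signal by matched mock. Whichever reporter rises reproducibly will score the deletions for that stress, without needing the other's agreement. Not every lab sees this split, so I must check it in our strain.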